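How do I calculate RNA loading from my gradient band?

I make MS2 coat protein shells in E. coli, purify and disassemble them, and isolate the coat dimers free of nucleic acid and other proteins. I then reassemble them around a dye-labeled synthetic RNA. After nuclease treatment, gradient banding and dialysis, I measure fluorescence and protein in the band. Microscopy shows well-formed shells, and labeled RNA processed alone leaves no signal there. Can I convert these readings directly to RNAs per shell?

The ordinary calculation is appropriate here. Trouble arises when people measure host RNA in a band purified from lysate and assume that all of it was packaged. Cellular RNA can reach that position and withstand nuclease without capsids, so they need the matching fraction from identically processed, capsid-free cells.

You rebuilt your shells from clean dimers, and you detect a dye attached to RNA that never met a cell. Bacterial RNA cannot supply that signal, so an empty-vector culture would add nothing.

Open an aliquot of shells to relieve any dye quenching, and read it against labeled RNA standards in the same buffer, subtracting the buffer blank. Convert the reading to moles of RNA. Measure protein with an assay that RNA and dye do not disturb, then divide moles of coat monomer by 180 to obtain moles of standard MS2 shells.

RNAs per shell = 180 × moles of RNA / moles of coat monomer.

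Repeat this for independent assemblies and report the mean and spread. The result is a population average, so individual shells may carry more or fewer copies.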